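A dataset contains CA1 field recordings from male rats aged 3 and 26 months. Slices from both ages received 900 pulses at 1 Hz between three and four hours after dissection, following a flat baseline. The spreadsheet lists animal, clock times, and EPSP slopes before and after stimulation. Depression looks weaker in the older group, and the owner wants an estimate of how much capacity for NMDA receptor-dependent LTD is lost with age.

Every train fell three to four hours after dissection, when LTD is still emerging in slices. To see why that matters, start with the measurement:

L = 100 × (1 − slope 30–40 minutes after the train / baseline slope).

As a simple model, write L(t) = C × f(t), where C is plateau capacity and f is the fraction expressible at time t after dissection. This fraction is near zero for the first few hours and then climbs toward one. Baseline stability does not reveal it. Dividing one age by the other gives:

L_old / L_adult = (C_old / C_adult) × (f_old(t) / f_adult(t)).

Matching t cancels the last factor only if both ages follow the same curve. Aged slices climb more slowly, so equal capacities can look like a twofold deficit. The factor approaches one when both curves flatten, and this spreadsheet cannot show that. New recordings are needed, and the procedure follows.

1. Call dissection time zero, and hold slices at 28–30°C in carbogenated solution with 2.5 mM calcium and 1.5 mM magnesium. A ratio of one delays and shrinks LTD.
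2. Record submerged at 25–28°C, with at least 10 minutes of settling and 10 of baseline.
3. In a pilot, give separate slices their trains at early through late times. Plot L against t for each age, and test the age-by-time interaction with slices nested within animals.
4. Run the comparison where both curves are flat, expected at about 5–7 hours, with times balanced across ages.
5. Confirm that 80 µM D-APV blocks the depression, then estimate lost capacity as 1 − L_old / L_adult from the group means.

The pilot matters because the window rests on one laboratory's work. Report the early data separately, since waiting could also conceal a deficit that matters in the living animal.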